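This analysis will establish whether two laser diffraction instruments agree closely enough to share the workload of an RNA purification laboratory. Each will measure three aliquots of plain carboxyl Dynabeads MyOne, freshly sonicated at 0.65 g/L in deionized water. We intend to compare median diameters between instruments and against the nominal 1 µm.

Water fails as a single-bead reference when MyOne beads carry oligo(dT) and bound RNA, since those beads clump within minutes and need sonication and SDS-containing lysis/binding buffer. Our beads have a plain carboxyl surface, and they stay dispersed in water when freshly sonicated at this concentration. The comparison will therefore proceed in water. We will use matching optical settings, average the three median diameters from each instrument, and report their spread, the difference between instruments and each instrument's departure from nominal size.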